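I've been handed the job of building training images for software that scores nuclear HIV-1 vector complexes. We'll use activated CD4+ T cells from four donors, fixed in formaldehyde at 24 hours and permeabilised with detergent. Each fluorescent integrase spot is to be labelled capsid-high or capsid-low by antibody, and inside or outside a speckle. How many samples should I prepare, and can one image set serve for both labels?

The first label equates binding with abundance, for a protein that sits in a complex. Whenever partners occupy a surface, a probe finds less than is there. I remember a binding assay in which a real partner looks inactive as a dimer, probably because its two halves bury the site, and binds once they are separated.

Here CPSF6 coats the nuclear capsids. Many would be labelled low merely for being covered, and more donors would only teach the software that error more thoroughly.

I can't borrow a HeLa shortcut, where either the competitor PF74 or methanol is enough. These T cells need both, for unknown reasons. But PF74 can move complexes out of speckles, spoiling my second label, and can open capsids and expose their DNA.

That means two sets, or eight samples, after a pilot to validate unmasking and find the shortest useful pulse. By default, half of each culture gets 15 µM PF74 at 22 hours, and half gets DMSO. Both get formaldehyde, then ice-cold methanol for ten minutes. I'll compare spots per nucleus, as labs disagree about losses, and draw intensity labels from the PF74 set and speckle labels from the DMSO set.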